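Can identical treatment make a comparison unfair? Chemists may compare light-driven catalysts in water mixed with plenty of DMSO, a solvent that greasy iridium catalysts need in order to dissolve. A rival catalyst, deazaflavin, oxidises DMSO and breaks down faster as a result. A condition that suits one candidate thus handicaps another.

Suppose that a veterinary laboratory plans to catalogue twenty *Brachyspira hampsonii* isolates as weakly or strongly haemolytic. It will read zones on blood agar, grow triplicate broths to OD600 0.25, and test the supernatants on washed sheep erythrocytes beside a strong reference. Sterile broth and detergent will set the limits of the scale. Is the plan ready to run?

Every broth is judged at one point in growth, and a single test point underrates any candidate that performs best elsewhere. Harvest density corresponds to the solvent, and an isolate that becomes active late would, like deazaflavin, look less capable than it is.

This happens in the related *B. hyodysenteriae*, for unknown reasons. An isolate can be weak on agar and at OD600 0.25, yet match the strong reference at about 0.55. In *B. hampsonii* it is only a suspicion, but the plan should test it. Use pilot growth curves to choose a second, denser harvest, with 0.55 as a starting guess. Include density-matched strong and weak controls at both harvests, and sample later if activity is still rising. Catalogue an isolate as weak only if it stays clearly below the strong reference throughout.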